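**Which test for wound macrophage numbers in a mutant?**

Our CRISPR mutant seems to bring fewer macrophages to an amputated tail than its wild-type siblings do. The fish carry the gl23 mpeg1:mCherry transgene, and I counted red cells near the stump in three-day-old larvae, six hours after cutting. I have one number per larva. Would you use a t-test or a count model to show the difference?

**Best answer**

Neither test can tell you which cell type is missing. Some neutrophils are red in gl23, perhaps a quarter of the red cells at such wounds, so a neutrophil defect could produce your result.

Repeat with mpx:GFP (i114) crossed in. Checking individual slices, call red-only cells macrophages, including those with just green inclusions. Cells filled evenly with both colors belong with the green-only cells as neutrophils. Then compare red-only counts between genotypes. The evidence for the overlap's size is limited, so measure it in mutants and siblings separately.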